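A bacterial geneticist naturally assumes that if you delete the genes for making a nutrient, you can supply it in the medium. For one wall ingredient, that works in E. coli but yields no mutants in Vibrio natriegens, possibly because the compound cannot get inside.

Now picture staining RNA in a tadpole's tail. Its central rod, the notochord, stains readily when freshly cut, and faintly once healing seals out the reagents. You might think a gene had switched off. Both cases warn us that success with accessible material needn't carry over.

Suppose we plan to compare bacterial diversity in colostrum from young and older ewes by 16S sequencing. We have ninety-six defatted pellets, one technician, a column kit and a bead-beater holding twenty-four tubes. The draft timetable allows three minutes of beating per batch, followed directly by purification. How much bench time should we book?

That timetable assumes all targets are equally reachable, when sheltered ones tend to read low. Easily broken bacteria are our cut tails, and stubborn ones our healed tails or Vibrio. Missing them could hide a difference between age groups.

In raw milk, beating alone can depress Staphylococcus, Streptococcus and Shannon diversity, probably through incomplete wall breakage, while amplicon yields look fine. Findings vary among laboratories, and colostrum needs its own test.

So provisionally book an extra hour per batch before beating: thirty minutes with lysozyme and mutanolysin, then thirty with proteinase K. Book a pilot too, extracting replicate portions with and without enzymes. In it, run gentle and hard beating on a whole-cell mock community of those two genera, Gram-negatives and Corynebacterium. Adopt whichever setting comes nearer the known composition, even if it is the gentler.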